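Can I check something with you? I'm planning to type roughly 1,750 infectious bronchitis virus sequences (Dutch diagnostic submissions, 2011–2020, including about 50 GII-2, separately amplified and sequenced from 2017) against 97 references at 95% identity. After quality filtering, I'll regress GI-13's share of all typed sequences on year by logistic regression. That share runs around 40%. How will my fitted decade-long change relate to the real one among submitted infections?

Let's imagine that we report a false decline although every sequence passed filtering and was typed correctly. Those checks cannot see who entered the denominator, and ours gains a separately amplified lineage in 2017.

We can size that effect. With roughly even submissions, 2017–2020 holds about 700 sequences. Including 50 GII-2 takes GI-13 from 40% to about 37%, and a line fitted through that step falls roughly four percentage points across the decade. That is about one standard error of our fitted change, so it could tip a borderline result but could not create or hide a shift of ten or fifteen points.

Those four points are wholly artefactual only if GII-2 was equally common earlier and went unseen. GII-2, the D181 type, was recognised as an emerging Dutch lineage around 2017, so much of the dilution is probably real, provided these sequences mostly represent additional infections.

We should therefore expect the fitted change to track the real one to within sampling error, with a downward bias of at most roughly four points and probably less. Refitting without GII-2 gives us the trend among consistently assayed lineages and shows whether a small decline depends on those 50 sequences.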